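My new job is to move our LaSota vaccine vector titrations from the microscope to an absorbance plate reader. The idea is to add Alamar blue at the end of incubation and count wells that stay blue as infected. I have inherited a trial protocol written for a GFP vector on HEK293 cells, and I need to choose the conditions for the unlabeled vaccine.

The dye reports lost metabolic activity, so I still need cells that this construct damages. HEK293 with a few rounded cells, or unchanged DF-1, could turn pink despite infection and understate the titer. The GFP protocol cannot settle this, because damage varies with construct and medium. I will use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, setting the cutoff for absorbance at 570 nm minus 600 nm below every trypsin-matched mock. Evidence that the readouts agree is slim, so I will first score aggregates and monolayer disruption on those same vaccine plates.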